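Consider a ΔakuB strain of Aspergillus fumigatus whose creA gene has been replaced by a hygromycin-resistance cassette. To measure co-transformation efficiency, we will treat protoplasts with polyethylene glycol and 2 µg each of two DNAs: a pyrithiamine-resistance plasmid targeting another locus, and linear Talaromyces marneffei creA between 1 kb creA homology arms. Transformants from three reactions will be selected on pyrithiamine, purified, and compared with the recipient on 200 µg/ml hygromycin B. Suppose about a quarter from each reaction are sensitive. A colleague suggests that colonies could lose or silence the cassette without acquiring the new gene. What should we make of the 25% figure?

Let's start with how a colony can become hygromycin sensitive. Pyrithiamine selects protoplasts that took up DNA, and PEG often delivers both DNAs to the same cell. The linear fragment can then recombine through its 1 kb arms, exchanging the cassette for T. marneffei creA. With end joining disabled by ΔakuB, this is the favoured way for it to integrate, and a quarter is a believable frequency.

Now we can size up our colleague's alternative. The cassette is chromosomal, and an ordinary replacement leaves no flanking direct repeats through which it could loop out. The fungus is haploid, so there is no second allele to convert it, and the plasmid targets somewhere else. To matter, spontaneous loss or silencing would have to affect several percent or more of colonies in each of three reactions. Integrated hygromycin markers are normally far more stable than that, and we are adding no second copy of the marker to provoke silencing.

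We might also ask whether we recover all transformants equally. Deleting creA impairs growth, so complemented colonies may be larger, and picking only the first to appear would inflate the fraction. But the recipient does form colonies, so we can limit this by waiting for the slower ones and picking across sizes. Purification also largely removes mixed colonies whose unreplaced nuclei would mask sensitivity.

So we should take 25% as a reasonable estimate of co-transformation with replacement at creA, among pyrithiamine-resistant transformants under these conditions. It isn't a measure of all DNA uptake, since fragments that never replace the cassette go unscored. Loss or silencing is very unlikely to contribute appreciably. PCR across both junctions in a handful of sensitive isolates will confirm the structure of any strains we keep, and we should expect it to show the new gene.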